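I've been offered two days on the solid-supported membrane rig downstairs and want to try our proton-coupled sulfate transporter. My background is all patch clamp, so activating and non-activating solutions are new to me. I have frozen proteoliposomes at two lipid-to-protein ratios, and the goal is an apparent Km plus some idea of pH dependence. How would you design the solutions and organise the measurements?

Think of it as fast perfusion without voltage control: you jump from sulfate-free (non-activating) to sulfate-containing (activating) solution and record a capacitively coupled transient. Electroneutral transport may give only a binding signal.

Use one base buffer, say 100 mM potassium gluconate, 25 mM MES, 25 mM HEPES and 2 mM magnesium gluconate. Add 30 mM potassium sulfate for activating solution and 45 mM extra potassium gluconate for non-activating, roughly matching osmolarity. Match their pH carefully, then mix them for intermediate concentrations. Start with one second each of non-activating, activating and non-activating flow.

On day one, compare both preparations with 10 mM sulfate at pH 6, using three sensors each. Faster decay with more protein suggests transport rather than binding. Take the stronger preparation through eight concentrations from 0.1 to 30 mM in triplicate, repeating a reference concentration to track rundown and normalise sensors. Bring protein-free liposomes and run the same series, because sulfate jumps produce sizeable artefacts. Subtract these and fit the peaks for apparent Km.

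On day two, repeat at pH 5.5, 6.5 and 7.5, equilibrating until responses stabilise. If time remains, try an inward proton gradient using a third, more alkaline resting solution.

Ask the owners to coat sensors beforehand, and sonicate your thawed liposomes briefly so they adsorb well.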